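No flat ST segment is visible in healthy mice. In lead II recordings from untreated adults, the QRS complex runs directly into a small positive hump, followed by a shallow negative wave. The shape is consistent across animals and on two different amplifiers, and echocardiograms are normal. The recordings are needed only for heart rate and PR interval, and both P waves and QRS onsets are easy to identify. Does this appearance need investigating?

No, this is the normal mouse ECG. The mouse ventricular action potential is very short and lacks the prolonged plateau that produces a flat ST segment in humans, so repolarisation begins before the ventricles have finished depolarising. The positive hump is the J wave, which reflects early repolarisation, and the shallow negative deflection after it is the T wave.

Neither affects your measurements. Take heart rate from the RR intervals and measure PR from P wave onset to QRS onset. If you use automated detection, choose the mouse settings and glance over the markers to confirm that each beat is counted once, without a second trigger on the J wave. You can carry on recording as you are.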